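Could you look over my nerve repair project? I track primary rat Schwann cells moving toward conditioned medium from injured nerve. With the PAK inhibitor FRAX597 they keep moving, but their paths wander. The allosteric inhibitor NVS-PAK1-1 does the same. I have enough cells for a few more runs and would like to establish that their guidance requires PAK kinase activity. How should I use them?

Spend them on PI3K co-inhibition. Both drugs leave PAK protein in place. In fibroblasts, inhibited PAK seems to build up as a scaffold and drive enough PI3K signalling to drown out a cue, so unrelated drugs can agree through one gain of function. Labs report mixed results, and phospho-AKT falls in some cancer lines, so check Schwann cells directly.

Compare FRAX597 with vehicle at your usual dose and timing. Measure phospho-AKT over total AKT, spreading, and cortactin rings in at least 100 cells per replicate.

Whichever way AKT moves, run vehicle, FRAX597, 10 µM LY294002 and both, with and without a gradient, dosing an hour before tracking. Persistence is net displacement divided by path length over equal durations. Subtract the no-gradient value to get each treatment's response.

If LY294002 alone abolishes that response, the test cannot answer you. Otherwise, confirm that the combination suppresses any excess signalling while PAK stays inhibited, and compare it with LY294002 alone. Recovery means cue-induced persistence can occur without PAK catalysis when PI3K is inhibited. A remaining deficit supports your claim without proving it. Score speed and alignment separately.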